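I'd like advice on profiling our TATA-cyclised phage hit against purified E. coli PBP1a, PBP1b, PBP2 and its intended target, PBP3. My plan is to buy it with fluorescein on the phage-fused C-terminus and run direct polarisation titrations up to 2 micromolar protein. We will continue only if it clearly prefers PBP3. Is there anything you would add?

Labelling the phage-fused end is customary, but it can make PBP3 binding look upwards of a hundredfold weaker than N-terminal labelling does, which could hide your selectivity. The precedent is a solitary peptide, so yours may escape this.

Order both labelled forms and compare them against PBP3 on one plate. If either binds tightly, profile the panel with the better one. If both look weak, measure the unlabelled peptide by surface plasmon resonance. Abandon the hit if that is weak too, and redesign the label if it is tight.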